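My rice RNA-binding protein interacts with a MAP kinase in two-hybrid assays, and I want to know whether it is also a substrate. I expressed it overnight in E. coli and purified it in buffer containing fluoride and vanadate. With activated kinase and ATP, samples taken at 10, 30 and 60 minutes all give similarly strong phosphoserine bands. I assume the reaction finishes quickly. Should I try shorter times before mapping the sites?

Test protein that has never met your kinase first. E. coli can phosphorylate serine, threonine and tyrosine on proteins that are not kinases themselves, and your inhibitors may have preserved that phosphate. A flat time course could therefore be background hiding a small increase, or none. Evidence on how often this happens is scant.

1. Take untreated protein from your current batch, blot it, and have each band analysed by mass spectrometry for all three modifications. If it is negative, proceed with shorter times and ordinary controls.

2. If it is positive, follow new incorporation with gamma-labelled radioactive ATP, including inactive-kinase, no-kinase and no-substrate tubes. Alternatively, calculate unsaturated antibody signal per amount of substrate and subtract the no-kinase value. Trust only a repeatable gain that needs ATP and active kinase.

3. Do not count on phosphatase to reset the protein, as even lambda phosphatase can leave signal. Reblot after treatment, and remove or inhibit it before adding kinase.

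4. Map reacted and untreated aliquots side by side. Pursue sites that emerge or rise, and confirm that mutating them lowers fresh labelling.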